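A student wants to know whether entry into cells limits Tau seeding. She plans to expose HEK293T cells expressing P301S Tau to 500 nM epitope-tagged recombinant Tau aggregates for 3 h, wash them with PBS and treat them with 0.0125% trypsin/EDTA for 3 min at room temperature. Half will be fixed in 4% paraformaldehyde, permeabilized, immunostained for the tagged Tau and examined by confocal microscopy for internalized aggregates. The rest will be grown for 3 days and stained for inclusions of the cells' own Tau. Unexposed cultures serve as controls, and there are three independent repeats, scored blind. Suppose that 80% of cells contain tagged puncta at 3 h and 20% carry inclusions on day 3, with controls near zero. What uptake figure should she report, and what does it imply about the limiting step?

The tagged Tau can end up in the medium, on the cell surface, in endosomes and lysosomes, or in the cytosol, and only the last place gives it access to the cells' own Tau.

PBS removes free aggregates but leaves those bound to surface proteoglycans, so could these survive the trypsin and pass for internal puncta? Even 0.0125% is roughly 5 µM enzyme, and both the surface proteins and Tau's disordered coat are easily cut. The filament core resists digestion, but a core that has lost its exposed terminal tag won't stain. Confocal sections also separate most rim staining from interior puncta. To erase the gap between 80% and 20%, three quarters of the positive cells would have to carry only surface material, all misread as internal. That is unlikely, although a few clumps may persist. A parallel exposure at 4 °C would measure this background.

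Once inside, most aggregates sit in vesicles, where they may be degraded or recycled. Permeabilization makes these visible along with any cytosolic seeds, so a punctum shows uptake without showing escape. Tag loss and seeds too small to see would, if anything, make her undercount.

The survivors must then template an inclusion while the cells divide. Division can dilute seeds, and inclusion-bearing cells may grow more slowly, so 20% of 80% is only a rough guide to success per cell. It would take a large growth disadvantage to explain the whole fourfold gap.

She should report that about 80% of cells had internalized detectable aggregates at 3 h. Since only 20% later carry inclusions, getting Tau into a cell at all is not the main limit at this dose. The bottleneck most likely lies after uptake, in endosomal escape, seed survival or templating. These data don't distinguish among those steps, and entry into the cytosol, or the amount taken up per cell, could still matter.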